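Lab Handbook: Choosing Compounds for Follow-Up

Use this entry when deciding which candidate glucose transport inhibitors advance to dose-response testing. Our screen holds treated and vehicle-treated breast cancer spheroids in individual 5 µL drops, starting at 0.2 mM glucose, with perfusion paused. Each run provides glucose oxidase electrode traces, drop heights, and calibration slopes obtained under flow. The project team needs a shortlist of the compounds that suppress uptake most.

1. **Test for peroxide before ranking anything.** These sensors detect hydrogen peroxide made from glucose. With perfusion paused, it can pile up and hide depletion, making even inactive compounds resemble inhibitors. Put an enzyme-free hydrogel electrode in each drop and run spheroid-free blanks under full screening conditions.

2. **Let those controls decide.** Some setups are hardly affected. Use the slope directly if enzyme-free current is small beside the glucose signal and evaporation-adjusted blanks read true. If peroxide is appreciable, continue below.

3. **Record for hours, bracketed by calibrations.** Twenty minutes rarely resolves two decays, and peroxide wears out the enzyme. Keep drop chains short to limit exchange between neighbors.

4. **Pause flow on peroxide-only solution.** Its decay gives the clearance constant kP. Without this, you might rank compounds on the wrong exponent.

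5. **Remove evaporation's effect.** Shrinkage concentrates solutes, so fit V = V0 − Et from the heights and compute y = I·V/V0, where I is current minus background.

6. **Fit both species.** Glucose amount follows dg/dt = −kg, and peroxide follows dp/dt = kE·g − kP·p. Because y tracks p, fit y = a·exp(−kP·t) + c·exp(−kt) to extract k.

7. **Deduct the sensor's consumption.** The enzyme also uses glucose, so the spheroid's constant is kS = k − kE. Estimate kE as S/(F·V0), using slope S and Faraday's constant F, for a thin layer capturing half its peroxide.

8. **Rank by kS relative to vehicle, lowest first.** Absolute uptake, kS·C·V, also depends on the remaining glucose, C = C0·exp(−kt)·V0/V, where C0 is 0.2 mM.

9. **Inspect the diagnostics.** Blanks should hold more peroxide than occupied drops, and comparable drops should share kP. Complex exponents hint at transport lags, so treat their real parts as approximate or simulate diffusion.

10. **Assay harvested drops for shortlisted compounds.** The model has little validation, neglects cellular peroxide removal, and requires mixing, sensor linearity, and first-order uptake.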